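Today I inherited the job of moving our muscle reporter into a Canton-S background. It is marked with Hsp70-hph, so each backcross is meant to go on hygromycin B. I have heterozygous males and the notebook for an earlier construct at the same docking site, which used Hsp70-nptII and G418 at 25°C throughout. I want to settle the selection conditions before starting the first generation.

The standard move would be to swap drugs and find a dose that kills Canton-S, but that says nothing about whether carriers will live. Even at one docking site, Hsp70 leakiness can be enough for nptII and inadequate for hph. If I then lowered the dose to get flies, I might backcross a non-carrier and lose the reporter.

So I need to induce the promoter. With three pairs per vial, I will give the first 30-minute bath at 37°C a day after setup, keeping the top quarter above water for the parents. Further baths follow on days 3, 5 and 7, with 25°C in between. Then the parents come out, and I count until day 21.

My pilot will cover the backcross and pure Canton-S at several doses plus vehicle, with four heated and four unheated vials apiece. I want the lowest dose at which Canton-S yields nothing and the backcross yields roughly half its equally heated vehicle control, all positive by PCR.

The hph precedent is just one cassette at one site. If my unheated carriers survive equally well, I can drop the baths.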